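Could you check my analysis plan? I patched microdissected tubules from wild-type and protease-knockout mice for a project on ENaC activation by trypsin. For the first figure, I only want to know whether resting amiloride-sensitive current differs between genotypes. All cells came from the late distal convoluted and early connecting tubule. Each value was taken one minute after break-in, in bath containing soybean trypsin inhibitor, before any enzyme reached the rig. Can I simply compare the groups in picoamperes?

Values like yours come from a single amiloride test on channels as the tissue supplied them. Timing trouble arises when you follow a trypsin response, which crests and falls within minutes, or track cells farther downstream, where current rises by itself. That work needs a fixed early reading with a mock correction. Your readings all precede trypsin and share one early time, so go ahead. Subtract blocked from unblocked current, plot the absolute values, and compare genotypes as usual, accounting for cells that came from the same mouse.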